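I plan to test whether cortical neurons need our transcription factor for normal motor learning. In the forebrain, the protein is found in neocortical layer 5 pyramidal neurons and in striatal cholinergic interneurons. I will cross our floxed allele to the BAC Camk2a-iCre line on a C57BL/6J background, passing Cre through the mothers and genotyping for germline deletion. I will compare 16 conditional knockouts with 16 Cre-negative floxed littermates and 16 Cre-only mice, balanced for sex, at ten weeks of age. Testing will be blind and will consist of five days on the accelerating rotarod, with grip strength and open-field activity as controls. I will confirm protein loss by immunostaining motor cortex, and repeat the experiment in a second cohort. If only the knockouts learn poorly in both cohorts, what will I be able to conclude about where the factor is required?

The factor sits in two forebrain populations, so a cortical conclusion depends on Cre sparing the cholinergic interneurons. This driver is active well beyond cortex, including striatum. Deletion in medium spiny neurons or hippocampus shouldn't matter, since they lack the protein.

It is tempting to assume the interneurons escape because they make little CaMKIIα as adults. But they are only one or two percent of striatal neurons, so a general description of the line could look the same whether all or none of them recombined. Deletion is also permanent, and weak or brief expression from the BAC has all of development and ten postnatal weeks to act. Even one percent of cells recombining per day would leave about half deleted by testing. I don't know that this happens, but I can't exclude it.

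Nor does their rarity make them unimportant. Each has a dense axonal arbor spanning hundreds of microns, and together they regulate dopamine release and corticostriatal plasticity throughout the striatum. Losing the factor there could plausibly impair rotarod learning while leaving grip and open-field activity normal. Staining motor cortex would look identical under either explanation, and a second cohort would reproduce the ambiguity.

The other alternatives are well covered. Cre-only mice address toxicity and the BAC insertion, floxed littermates address the allele itself, and maternal transmission with genotyping deals with germline deletion. Sixteen per group can reasonably detect a difference of about one standard deviation, so I would trust a deficit that appeared twice.

As designed, then, I could conclude that normal rotarod learning requires the factor in cells this driver recombines, most likely in the forebrain. I couldn't assign that requirement to cortex, or separate a developmental role from an adult one.

I'll keep the cross and add one stain, for the factor together with ChAT in dorsal striatum from the same brains, scoring a hundred or so interneurons per mouse against controls. If they retain the protein, I can be fairly confident of a requirement in layer 5 neurons, though not specifically those of motor cortex. If they lose it, my claim stays at the level of the forebrain.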